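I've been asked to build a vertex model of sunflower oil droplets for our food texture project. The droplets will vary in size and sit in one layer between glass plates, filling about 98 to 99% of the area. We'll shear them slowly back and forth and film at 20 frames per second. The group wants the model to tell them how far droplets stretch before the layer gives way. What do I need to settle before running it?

The main choice is how short an edge gets before droplets swap neighbors. My reflex would be Princen's rule, which waits for the watery junctions at its ends to touch. That captures how yielding varies with packing but misses the values, and values are what the group wants. In layers this dense, swaps seem to start early, though only unquantified snapshots and an indirect fit say so. I'll calibrate against yielding.

First, I'll measure the packing fraction φ and the droplets per unit area ρ in every movie, since denser layers need more stretch to yield.

Next, I'll track droplets in quasistatic flow and calculate the reversible fraction, the share of shear taken up by shape change. I'll plot it against elongation along the shear direction and read the yield elongation at 0.5. That curve and the measured velocities should reproduce the shapes we film.

Then I'll trigger swaps when the distance between junction centers falls to ℓ = α√((1−φ)/ρ), adjusting α to match the measured yield elongations. I expect about 4, twice the classical value. The fit could absorb other model errors, and I can't assume it will predict separate data.

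I also need ℓ√ρ below 0.3, where simulations start failing. With α = 4, that works out to φ above roughly 0.995, denser than our samples. At 0.99 I have to keep α under 3. If no safe value matches, I'll say so and give the group the measured yield elongations.

Before claiming anything physical, I'll measure last-frame flat contact length relative to junction width for a few dozen swaps. I'll repeat at a much higher frame rate, then at slower flow, to locate the start of rapid collapse. If it starts before the junctions touch, their center distance at onset is the threshold for that speed. If they touch first at our speed, I'll keep Princen's rule as the physical criterion and report α as a calibration.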